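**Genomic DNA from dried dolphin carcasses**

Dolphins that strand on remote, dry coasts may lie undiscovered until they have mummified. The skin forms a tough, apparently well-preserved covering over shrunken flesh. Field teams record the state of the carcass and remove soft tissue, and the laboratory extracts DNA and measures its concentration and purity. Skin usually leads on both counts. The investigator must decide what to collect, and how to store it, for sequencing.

When fragment length matters, choose deep muscle and freeze it. Concentration is a poor guide to integrity, because DNA weighs the same after it has broken into pieces. Skin can therefore give a rich, pure, badly fragmented extract. The probable reason is that skin bears the sunlight and weather, whereas muscle dries under cover.

Cut into the back, below and behind the dorsal fin. Take enough muscle for several extractions, since yields are often low and erratic. Bag it and store it at −20 °C without ethanol, as muscle kept in room-temperature ethanol tends to give shorter fragments. Keep some skin too, but put that in 96% ethanol.

Assess integrity by electrophoresis, and judge it separately from quantity and purity. Absorbance ratios are unreliable below about 20 ng/µL. Use shallow sequencing to establish how much of the DNA is dolphin, and do not expect PacBio quality.

The evidence is limited, laboratories disagree, and better sequencing outcomes are unproven. Run both tissues side by side before committing a collection.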